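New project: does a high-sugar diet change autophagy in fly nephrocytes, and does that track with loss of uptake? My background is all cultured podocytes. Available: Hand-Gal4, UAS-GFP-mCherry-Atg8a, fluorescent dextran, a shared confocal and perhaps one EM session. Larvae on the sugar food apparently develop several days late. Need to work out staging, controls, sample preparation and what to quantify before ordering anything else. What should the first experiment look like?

Start with two diets, stage-matched larvae, and autophagy and uptake measured in the same garland nephrocytes, which are easy to dissect attached to the proventriculus. Save the EM until you have a phenotype.

1. Cross Hand-Gal4 to the reporter, collect eggs for four hours, and transfer about 40 first instars per vial at 25°C. Compare 0.15 M with 1 M sucrose in otherwise identical food.
2. Match by stage, since equal ages will differ developmentally. Use feeding late third instars, because wandering brings hormone-driven autophagy. Pilot the timing on each diet, checking anterior spiracles and using blue food to confirm full guts. Start the sugar cultures earlier so both groups are dissected together.
3. Include larvae starved for four hours as an induction control, driver-only larvae for autofluorescence, and an ice-cold dextran incubation for surface binding.
4. Dissect in Schneider's medium, pulse with 10 kDa dextran at about 0.3 mg/ml for five minutes, rinse cold and fix in 4% formaldehyde for 20 minutes. The dextran must be fixable and far-red, so order that if yours is not. Otherwise, measure uptake in reporter-free larvae.
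5. Image promptly at 63x with sequential channels and constant, unsaturated settings. Check some cells live, because fixation can restore quenched GFP.
6. Blind the files and measure cell area, mean dextran intensity and background-subtracted whole-cell GFP relative to the control diet. Use about five cells from each of ten larvae per diet, repeat with three independent crosses, and treat larvae as replicates, blocked by cross.

Read lower GFP as more autophagy. Garland cells seem to degrade the reporter so fast that the puncta counts and red/green ratios used in podocytes can mislead. This may not hold in every lab, so order Tor and Atg5 RNAi lines and check that they respectively lower and raise GFP against a control hairpin. Sugar can also alter cell size and protein synthesis, so run plain UAS-GFP on both diets.

Plot uptake against GFP within each diet, as pooling can create a correlation from the diet difference alone. Unlike cultured podocytes, these cells are normally binucleate and full of large endocytic vacuoles.

If reporter GFP changes, add Ref(2)P staining and a bafilomycin comparison to distinguish altered induction from blocked clearance, and look for autophagic vesicles by EM. If the delay makes staging unreliable, shift normally reared early third instars to sugar for 24 hours, or feed adults and examine pericardial nephrocytes, validating the readout again there.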